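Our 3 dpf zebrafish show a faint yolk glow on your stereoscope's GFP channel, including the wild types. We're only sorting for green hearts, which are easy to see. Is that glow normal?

Yes, that's normal. Yolk is naturally autofluorescent and often gives a faint, diffuse yellowish green glow in the GFP channel at 3 dpf. Seeing it in your wild types tells you it's background, and it will fade as the yolk is used up over the next few days.

Since the green hearts are easy to see, carry on sorting as you are. For the occasional doubtful larva:

1. Turn it so that you can see the heart clearly, just in front of the yolk.
2. Check that the green signal has the shape of the heart and moves with each beat.
3. Compare it with a wild type at the same magnification and brightness, and count yolk glow alone as negative.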